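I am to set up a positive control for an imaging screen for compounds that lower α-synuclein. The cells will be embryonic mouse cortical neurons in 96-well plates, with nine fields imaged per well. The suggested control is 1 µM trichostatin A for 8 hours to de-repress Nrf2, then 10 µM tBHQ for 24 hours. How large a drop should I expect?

This control works by irritating cells into defending themselves. That only yields a net gain if the defence outweighs the irritation, and in poorly protected cells I can't assume it will, especially if irritation feeds the thing I'm measuring.

Neurons have little antioxidant reserve, and 10 µM is about where tBHQ starts to raise the stress gene Jun and kill them. Oxidative stress also favours α-synuclein aggregation, so the two effects might cancel. That mechanism is conjecture, but the outcome is known: Nrf2 targets can rise with this pair while α-synuclein barely moves. I should expect little or no drop, and could waste weeks blaming a perfectly good imaging assay.

So I'll pick the activator by how little Jun it induces for a given amount of Nrf2 activity. I'll run 8-hour titrations of tBHQ (1–50 µM) and CDDO-TFEA (5–250 nM), match doses by the Nrf2 target Srxn1 in astrocytes, and read Jun in separate neurons, with survival at 24–48 hours. After de-repression, CDDO-TFEA does lower overexpressed or aggregated α-synuclein, though not the normal synaptic pool, so if our neurons carry such a burden and 250 nM leaves them unstressed and alive, that goes in the control wells.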